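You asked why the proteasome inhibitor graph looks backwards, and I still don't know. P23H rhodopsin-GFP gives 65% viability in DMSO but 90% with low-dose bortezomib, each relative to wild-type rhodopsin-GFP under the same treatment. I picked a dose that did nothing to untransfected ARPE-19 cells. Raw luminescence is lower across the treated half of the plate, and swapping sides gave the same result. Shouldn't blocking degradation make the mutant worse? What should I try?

My best bet is that your denominator is falling. If bortezomib hurts the wild-type cells proportionally more, the ratio rises without any rescue. For example, wild-type dropping from 100 to 60 and P23H from 65 to 54 gives exactly your result. A dose harmless to untransfected cells can still hurt cells overproducing even a normal protein, and your side swap argues against a position effect.

First, replot your existing raw values as bortezomib over DMSO for each construct. If both fall but wild-type falls further, the graph is explained. Blocking degradation may well harm P23H too, but if its high expressers have already died, there are few sensitive cells left to lose.

Next, run untransfected, reagent-only, GFP-only, wild-type and P23H cells with DMSO and roughly 1 to 30 nM bortezomib. Normalise every construct to the reagent-only wells at the same dose before comparing P23H with wild-type. Do this for GFP too, since it may not stay harmless when degradation is impaired. Include a quarter to half of your usual rhodopsin DNA, topped up with empty vector, to ease the load on wild-type. Count live and dead GFP-positive cells (all cells in wells without DNA) before dosing and at 8 and 24 h, since whole-well luminescence includes untransfected cells. A ubiquitin blot will show whether the dose inhibits degradation.

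If wild-type remains very sensitive, move to inducible lines with lower, matched expression.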